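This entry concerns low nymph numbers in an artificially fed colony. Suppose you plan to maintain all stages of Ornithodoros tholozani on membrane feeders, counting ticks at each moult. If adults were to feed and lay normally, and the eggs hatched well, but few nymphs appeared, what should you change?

Each nymph comes from a larva that has fed, and laboratory experience is that these larvae take blood poorly across membranes. Immersion is a working alternative, though not a proven improvement: larvae engorge and moult, and on average more than nine in ten survive. Submerge five per tube in 100 µL of heparinized bovine blood at 35°C overnight. Follow with three phosphate-buffered saline washes, dry them, and judge success by nymphs per larva exposed. Switch the larval meal to this procedure, and leave older stages on their membranes.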